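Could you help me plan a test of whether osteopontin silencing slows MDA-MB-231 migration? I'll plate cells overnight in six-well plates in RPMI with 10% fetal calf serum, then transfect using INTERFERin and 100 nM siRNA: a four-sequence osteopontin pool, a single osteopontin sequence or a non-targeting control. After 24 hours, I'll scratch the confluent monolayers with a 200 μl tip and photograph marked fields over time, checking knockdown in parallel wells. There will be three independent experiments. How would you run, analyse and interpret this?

If both osteopontin treatments lower osteopontin and slow closure relative to the non-targeting control, the obvious reading is that osteopontin supports migration.

Could the reagent or 100 nM siRNA stall the cells regardless of target? That dose is high, but MDA-MB-231 cells are vigorously motile and generally tolerate transfection in serum, so a confluent monolayer should still move. Your control also receives the same reagent and dose, so shared stress cannot explain a difference from it. Agreement between the pool and a single sequence that isn't part of it also argues against off-target effects.

After scratching, rinse away debris and add the same medium to every well, using low serum to limit proliferation. Photograph the marked fields at 0, 6, 12 and 24 hours, choosing a primary endpoint before the controls close, such as 12 hours, when division contributes little. In the parallel wells, measure osteopontin mRNA and protein at scratching and at the end, and count viable cells.

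Measure the area newly covered, blind to treatment, and average the fields and wells within each experiment. Compare each silencing treatment with the control using Dunnett's test, with experiment as a block and n = 3.

The straightforward reading holds with this design. Confirmed knockdown and slower closure with both treatments, at similar cell numbers, would indicate that silencing osteopontin slows these cells' migration.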